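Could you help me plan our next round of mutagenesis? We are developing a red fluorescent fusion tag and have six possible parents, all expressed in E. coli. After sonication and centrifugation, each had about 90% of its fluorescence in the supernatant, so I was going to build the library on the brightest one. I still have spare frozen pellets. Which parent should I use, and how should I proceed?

Hold off on the library, because those six may differ in solubility. Fluorescent proteins can shine while aggregated, and sonication can disperse aggregates into the supernatant. Your brightest parent could pass an aggregation problem to its descendants.

Take replicate pellets with matching growth, maturation and freezing histories, and include mEGFP and empty-vector controls. Suspend them in the mild detergent reagent B-PER at 4 mL per gram of wet cells. Rock for 15 minutes at room temperature without sonicating, then spin above 20,000 × g for 10 minutes. Resuspend each pellet in B-PER to its supernatant's volume. From background-subtracted, linear fluorescence readings, calculate supernatant/(supernatant + pellet). If mEGFP extracts poorly, improve lysis for every sample.

Choose the brightest of the best extractors, confirm it by size-exclusion chromatography, and screen its descendants with the same extraction.

This advice rests on bench experience, and labs report mixed results, so lyse a few split cultures both ways. If mEGFP extracts fully by both, suspect aggregation in any parent that needs sonication.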